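A bacterial geneticist naturally assumes that if you delete the pathway for a cell wall building block, you can keep the mutant alive by feeding it the product. With diaminopimelate, that works in *E. coli*. Try it in *Vibrio natriegens* and you should expect no mutants, possibly because the compound never gets in.

A protein chemist makes a similar bet when opening bacteria with trifluoroacetic acid. It serves for several species, but in *Staphylococcus aureus* you identify far fewer peptides than you would after beating the cells with beads. Perhaps the wall partly holds.

Neither explanation is proven, but notice that both people borrowed their confidence from an organism with a different outer layer.

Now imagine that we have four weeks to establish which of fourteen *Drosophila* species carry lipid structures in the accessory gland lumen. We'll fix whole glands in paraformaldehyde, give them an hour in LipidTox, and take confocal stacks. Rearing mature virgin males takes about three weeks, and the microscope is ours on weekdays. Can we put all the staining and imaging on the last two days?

We'd be making that bet too. Our dye sits in the bath as the supplement sits in the medium, and our outer layer is the gland wall. And here we know that it can block entry in one species while its cousins stain beautifully. We could finish with too few positives, and no time to find out which ones we'd missed.

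So stain early in the final week, and keep spare males of every species. Any dark lumen, however many times you see it, goes down as unknown. We can't use beads, because we need the structures whole, so we puncture the spare glands and stain those, including a positive species to check our handling. Make sure the secretion is still there, and look near the opening. Leave time for differential interference contrast, ideally on living glands, and for an hour in a second dye, LysoTracker Deep Red at 1:100. You may write "absent" when both dyes fail on exposed contents and the unstained view shows nothing resembling the structures.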